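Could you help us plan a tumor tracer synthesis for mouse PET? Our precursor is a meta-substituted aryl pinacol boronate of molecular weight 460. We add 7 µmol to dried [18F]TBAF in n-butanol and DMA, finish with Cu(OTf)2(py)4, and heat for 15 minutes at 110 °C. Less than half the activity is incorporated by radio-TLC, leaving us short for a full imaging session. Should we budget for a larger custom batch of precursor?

Hold the order until you have tried adding the boronate last. With copper going in last, it gets no head start with fluoride, and that can halve conversion when precursor is scarce.

Prepare separate solutions of 3.2 mg boronate in 300 µL DMA and 4.9 mg copper complex in 100 µL DMA. Redissolve your dried fluoride in 200 µL n-butanol. Now make the important change: add the copper alone and give it 5 minutes of room-temperature stirring. Follow with the boronate, heat at 110 °C for 10–15 minutes, then cool and add 1 mL water.

Keep those volumes, because conversion suffers with much less butanol. Extra copper is likely to offer little and must be removed afterward.

Run repeats alongside your present procedure, as there is little evidence yet on how general the improvement is. If it holds, base your purchase on loadings tested with the new order. Pick the heating time t, in minutes, that maximizes conversion × 2^(−t/109.7). Before imaging, verify identity by HPLC co-injection and use an authentic standard to check separation from the protodeboronated arene.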